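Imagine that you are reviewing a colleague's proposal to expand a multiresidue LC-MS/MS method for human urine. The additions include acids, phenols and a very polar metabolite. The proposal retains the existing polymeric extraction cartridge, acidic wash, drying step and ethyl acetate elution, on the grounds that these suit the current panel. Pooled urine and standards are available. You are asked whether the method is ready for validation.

Question 1. Why is success with the current panel insufficient?

Individual compounds can be lost while most recover fully. In this kind of extraction, 60 mg Oasis HLB loses around 90% of 4′-hydroxy-3-phenoxybenzoic acid, whereas 30 mg Bond Elut Plexa recovers it all. Two accounts are plausible, with little to choose between them: HLB's pyrrolidone groups might resist releasing it into ethyl acetate, or its larger bed might hold water that interferes with elution. Plexa is no universal answer, since it mostly loses 5-hydroxy-imidacloprid, which HLB recovers fully. Chemical class alone will not tell you which to use.

Question 2. What experiment should you request?

Ask for both sorbents to be tested in pooled urine with old and new analytes together. Each needs a reagent blank, a urine blank, three aliquots spiked before extraction, and three spiked between elution and evaporation. A labeled analog should replace the spike for anything already in the pool.

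Plexa can be washed with 1 mL of 1% formic acid in 5% methanol, dried, and eluted with 1 mL of ethyl acetate. HLB gets 2 mL of each for its doubled bed mass. For every compound, percent recovery equals 100 × pre-extraction spike area / post-extraction spike area.

Also request a comparison against a solvent standard before validation spike levels are fixed. Ion suppression cancels out of the recovery ratio but can still erase most of a peak.

Question 3. How should the results decide the method?

If neither cartridge suits the panel, your colleague should analyze the load effluent, the wash and a follow-up methanol elution. Finding analyte in either of the first two shows weak retention. Finding it in the methanol means that another eluent deserves the first attempt.

Otherwise, approve the existing cartridge if its measured recoveries are near 100%. If losses are large, require the sorbent that best recovers the analytes with the most demanding detection limits.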